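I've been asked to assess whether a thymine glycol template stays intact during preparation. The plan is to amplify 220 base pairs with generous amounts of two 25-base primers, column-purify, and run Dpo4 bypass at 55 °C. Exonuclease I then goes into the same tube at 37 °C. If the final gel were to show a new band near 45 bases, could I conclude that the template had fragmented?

That reading assumes that nothing new gets built during the last incubation, yet I won't have stopped the preceding reaction. A sample with its machinery intact keeps changing, and the result then describes the handling. It's like cattle blood left in the refrigerator all day, whose dying neutrophils make the animal's immune cells look weaker than they were.

My surviving machinery is Dpo4 with its dNTPs. Primers that pass the column can pair at 37 °C and be extended, and two overlapping 25-mers could give just that size. Being double-stranded, the product would survive the exonuclease. I might condemn a sound template as fragile.

So I couldn't conclude that, because digestion doesn't necessarily outpace dimer formation. I'll look for primers beforehand by denaturing PAGE with SYBR Gold, and digest directly only if there are none. Otherwise I'll column-purify as soon as bypass ends, removing polymerase and dNTPs. Then I'll add 1X ThermoPol and 0.5 µl of Thermolabile Exonuclease I per 100 µl, for 4 minutes at 37 °C and 1 minute at 80 °C. If the band comes from extension during digestion, this order should prevent it.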